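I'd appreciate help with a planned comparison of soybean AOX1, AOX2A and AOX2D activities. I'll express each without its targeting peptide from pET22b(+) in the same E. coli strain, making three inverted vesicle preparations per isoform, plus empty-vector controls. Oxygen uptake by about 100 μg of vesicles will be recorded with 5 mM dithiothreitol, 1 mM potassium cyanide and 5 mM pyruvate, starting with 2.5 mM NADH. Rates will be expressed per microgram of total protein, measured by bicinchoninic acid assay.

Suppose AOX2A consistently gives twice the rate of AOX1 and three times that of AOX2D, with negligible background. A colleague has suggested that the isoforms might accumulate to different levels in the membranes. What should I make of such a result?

A rate per microgram of total protein is the product of two quantities: the amount of active AOX in that protein and the turnover of each enzyme molecule. The comparison reports intrinsic activity only if the first quantity cancels between isoforms. Using the same vector and strain makes transcription similar, but does not equalise translation, folding, degradation, membrane association or iron loading. The bicinchoninic acid assay mostly measures bacterial protein, and the empty-vector control only establishes background, so neither corrects for these differences.

The colleague's explanation requires AOX2A to be twice as abundant as AOX1 and three times as abundant as AOX2D. Differences of that size are ordinary for related plant membrane proteins expressed in E. coli, and larger ones could reverse the ranking per molecule. Consistency across three preparations offers no protection, because an expression difference caused by sequence would recur each time.

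The isoforms could also differ in activation state. Dithiothreitol and 5 mM pyruvate should keep them largely reduced and stimulated, however, so this is a much less likely source of a twofold or threefold gap.

The result therefore shows that AOX2A vesicles have the highest cyanide-resistant NADH oxidation capacity under these conditions, but it does not establish that AOX2A is the fastest enzyme. AOX should be quantified in the same vesicle preparations, using targeted mass spectrometry or an immunoblot within its linear range, and the rates expressed per amount of AOX. A blot needs a shared tag, an identical epitope or purified standards for each isoform, since unequal antibody binding would introduce another error that does not cancel. An advantage that survives this correction would support higher specific activity, provided similar fractions are folded and iron-loaded, whereas one that disappears would be explained by accumulation.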